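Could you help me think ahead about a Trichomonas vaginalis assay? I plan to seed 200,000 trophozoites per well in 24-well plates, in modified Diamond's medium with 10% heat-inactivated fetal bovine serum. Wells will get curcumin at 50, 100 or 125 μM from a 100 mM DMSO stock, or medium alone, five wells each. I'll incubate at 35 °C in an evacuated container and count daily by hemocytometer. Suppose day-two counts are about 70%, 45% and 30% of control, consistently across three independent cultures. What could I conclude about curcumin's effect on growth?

The first thing I notice is that the treated wells receive DMSO while the controls get medium alone, so solvent rises in step with curcumin. From a 100 mM stock, though, the final concentrations are only 0.05%, 0.10% and 0.125%. To explain the result, about a tenth of a percent of DMSO would have to halve the population, and trichomonads ordinarily tolerate several times that amount. I would add a 0.125% DMSO control for completeness, but I don't regard solvent as a credible explanation.

Next I wonder whether the counts represent what is in each well. Trophozoites can attach to plastic, and curcumin could alter attachment. To mimic this result, it would have to make a large majority of the cells stick at the top dose, whereas stressed trichomonads tend to round up and detach. That would make inhibition look smaller, as would counting dead but intact cells. Chilling and resuspending the wells, then scoring motile organisms, deals with both.

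I also consider whether the controls might be nearing their plateau by day two, since these organisms grow quickly in rich medium with little oxygen. That would let treated cultures catch up somewhat and shift the apparent potency, but it would not create a graded decline with dose. The daily counts will show whether it is happening.

I would conclude that curcumin inhibits the net growth of this T. vaginalis isolate in a concentration-dependent way, lowering day-two numbers by about 30%, 55% and 70%. Interpolation puts half inhibition at roughly 85 to 90 μM, expressed as curcumin added to this serum-containing medium. The counts alone don't distinguish slower division from the killing of some cells, which would take viability measurements and regrowth in drug-free medium, but the growth inhibition stands.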